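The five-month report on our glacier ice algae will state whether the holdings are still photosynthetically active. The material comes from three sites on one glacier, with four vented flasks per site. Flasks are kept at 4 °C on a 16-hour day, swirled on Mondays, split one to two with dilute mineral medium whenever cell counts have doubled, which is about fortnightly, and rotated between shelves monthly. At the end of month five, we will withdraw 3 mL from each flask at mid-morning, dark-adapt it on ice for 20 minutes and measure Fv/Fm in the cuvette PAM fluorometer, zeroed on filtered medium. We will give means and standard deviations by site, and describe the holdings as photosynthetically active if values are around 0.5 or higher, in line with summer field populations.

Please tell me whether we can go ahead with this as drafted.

The measurement itself looks sound. Twenty minutes of darkness on ice may leave some quenching unrelaxed, but that would lower Fv/Fm and is unlikely to produce a false pass. Filtered medium is a reasonable blank, a fixed sampling hour limits daily variation, and shelf rotation should keep lighting differences from masquerading as site differences. The dark pigment of ice algae weakens the signal, but should largely cancel in a ratio.

My concern is the comparison with summer field populations. Those values come from communities dominated by glacier ice algae, whereas the flasks hold whatever has prospered through five months in mineral medium. Fortnightly splitting amounts to about ten doublings, or a thousandfold increase. Field material commonly carries small green algae, including snow algae, which often take to culture much more readily than ice algae do. Even a modest growth advantage could have turned a minor passenger into the main source of chlorophyll. The fluorometer cannot tell them apart, and healthy green algae would comfortably exceed 0.5 even if the ice algae were dying.

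The regular doubling is reassuring only if the counts distinguish ice algal cells, which the draft does not say. Agreement among flasks and sites would not help either, since all come from one glacier and have experienced the same selection. I cannot say that replacement has happened, but it is plausible enough to undermine the report's central statement.

I would go ahead with one addition. Examine part of each 3 mL sample under the microscope, using chlorophyll autofluorescence if available, and record the share of algal biovolume made up of intact ice algal cells, recognisable by their cylindrical shape and usually brownish-purple contents. Where they clearly dominate, the proposed wording stands. Elsewhere, report the value as belonging to a mixed culture, with the activity of the ice algae unconfirmed.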